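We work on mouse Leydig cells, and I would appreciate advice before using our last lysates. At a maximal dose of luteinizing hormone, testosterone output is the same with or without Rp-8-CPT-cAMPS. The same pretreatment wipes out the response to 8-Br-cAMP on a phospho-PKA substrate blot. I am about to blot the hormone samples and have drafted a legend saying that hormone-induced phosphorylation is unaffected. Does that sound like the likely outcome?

I would pencil in "partly reduced" and finalize the legend after quantification. Leydig cells can make testosterone at their full rate with a small fraction of their maximal cAMP response. That margin belongs to steroid output. Your antibody surveys many substrates across the cell, and their phosphorylation can drop while testosterone holds steady. The analog result tells you that the antagonist gets in and works, so some loss is likely, with hormone-generated cAMP sustaining the remainder.

Put untreated, antagonist-only, hormone and combined samples on one membrane, and avoid saturated exposures. Correct for loading and subtract the appropriate baseline. Divide the hormone-induced increase with antagonist by the increase without it, then subtract that ratio from one to get inhibition. Compare this with the analog only at similar starting band intensities.

With your next preparation, measure testosterone over a full hormone range with and without antagonist. Look for a higher EC50 despite the same plateau. I am borrowing the blot prediction from modest smooth muscle evidence, so I would not promise a percentage.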